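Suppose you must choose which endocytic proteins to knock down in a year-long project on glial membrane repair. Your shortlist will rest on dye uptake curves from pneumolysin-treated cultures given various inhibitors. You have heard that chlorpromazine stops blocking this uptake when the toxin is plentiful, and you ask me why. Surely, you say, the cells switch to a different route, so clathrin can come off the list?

The effect is real. Chlorpromazine inhibits at a low pneumolysin dose, while at higher doses it increases cytotoxicity and fails to inhibit. But the reason for that failure is unsettled. Your second route is one possibility, alongside injury hiding the inhibition or a stronger stimulus overwhelming the drug. So that failure cannot remove clathrin from your list. Bring the toxin down to about 1 hemolytic unit per ml, where the drug works. Record uptake and the propidium iodide-positive fraction with both agents, each alone and neither, and choose your knockdown targets for that dose.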